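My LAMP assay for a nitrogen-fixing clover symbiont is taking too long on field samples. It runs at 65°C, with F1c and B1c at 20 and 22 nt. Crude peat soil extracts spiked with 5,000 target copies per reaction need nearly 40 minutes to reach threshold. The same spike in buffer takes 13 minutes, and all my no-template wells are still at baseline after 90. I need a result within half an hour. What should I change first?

Start with the extraction. Inner primer length deserves attention when an assay is sluggish on clean template or produces signal without any. In those cases it is worth testing F1c and B1c shortened together to around 12-17 nt. Your primers already give a 13-minute result in buffer with quiet blanks. The delay comes with the extract, which points to ordinary inhibition, probably by humic substances. Keep the primers you have.

Prepare undiluted, fivefold, tenfold and twentyfold diluted extract, and add the same 5,000 copies to each reaction after diluting. Alongside these, test extract passed through an inhibitor-removal column, also spiked afterward. Run triplicates with a buffer spike, unspiked extracts and no-template wells. Times that move back toward the buffer value show that you are relieving the inhibition.

Adopt the simplest treatment that comfortably meets your deadline. Dilution also reduces the real target, and columns lose some DNA, so finish by adding known numbers of cells to soil before extraction and finding the lowest level you reliably detect within 30 minutes.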